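Light-only controls are there to show how mice explore a maze when their neurons are not being driven. Light during the delay and test, however, can leave even these animals choosing at chance, perhaps because it distracts them. A real memory impairment then has no room to appear.

Blank particles serve a similar purpose in bacterial binding assays. Although stripped of the target protein, they can adhere substantially, probably through sugar-binding proteins on the bacteria, making specific capture look slight. Both comparisons fail because the control mimics the outcome being sought.

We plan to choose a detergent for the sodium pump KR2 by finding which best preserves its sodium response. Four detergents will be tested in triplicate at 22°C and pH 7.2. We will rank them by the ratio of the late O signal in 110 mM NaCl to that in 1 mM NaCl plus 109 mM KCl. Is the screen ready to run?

The denominator relies on a concentrated substitute being silent, and any signal it supports will compress the ratio. KCl stands where the light and the blank particles stood. A detergent that preserves a response to both ions could therefore be rejected unfairly.

KR2 can pump potassium weakly, probably giving a small O signal beyond that of residual sodium. Evidence across laboratories is mixed, so check locally. Unlike the light in the maze, the suspect ingredient can simply be left out.

1. Prepare a potassium-free reference with 1 mM sodium and non-transported N-methyl-D-glucamine, matching pH and ionic strength.
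2. Run all three buffers in each detergent. Where KCl exceeds the reference, titrate potassium at fixed sodium.
3. Rank by high-sodium signal minus the new reference at equal protein, since a near-zero denominator makes ratios unstable.
4. Report the result as a spectral response. O can change while transport does not, so never label a sample proton-pumping because O is missing.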